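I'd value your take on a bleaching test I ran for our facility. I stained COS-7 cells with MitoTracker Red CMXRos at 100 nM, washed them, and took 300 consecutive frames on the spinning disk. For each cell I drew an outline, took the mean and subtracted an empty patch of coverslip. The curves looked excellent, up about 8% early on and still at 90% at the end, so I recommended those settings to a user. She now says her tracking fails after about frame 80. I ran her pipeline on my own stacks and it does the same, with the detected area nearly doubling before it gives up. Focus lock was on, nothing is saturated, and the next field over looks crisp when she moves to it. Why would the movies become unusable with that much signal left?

Most likely the light is damaging the mitochondria and dye is leaking into the cytoplasm and ER, where it keeps fluorescing. CMXRos is a photosensitiser, and a whole-cell mean barely changes when dye moves within the outline, so your 90% overstates the usable signal. Spreading explains the doubled area, while relief of self-quenching would explain the early rise.

Compare frames 1, 80 and 300 at identical display settings. Mask the mitochondria afresh in each frame, stopping when the mask spills beyond them. Plot their background-subtracted mean beside your whole-cell curve, plus the ratio of tubule to nearby cytoplasm intensity. Falling contrast with brightening cytoplasm supports leakage, while rounded tubules indicate swelling too. A green ER marker can confirm where the dye went.

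I'd withdraw those settings and retest at 25 to 50 nM with a quarter of the light per frame, spacing frames as widely as her tracking allows. If that fails, try PKmito Red, which is less phototoxic but can still leak in long runs. Judge settings by how long mitochondrial intensity, contrast, shape and detected area hold.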